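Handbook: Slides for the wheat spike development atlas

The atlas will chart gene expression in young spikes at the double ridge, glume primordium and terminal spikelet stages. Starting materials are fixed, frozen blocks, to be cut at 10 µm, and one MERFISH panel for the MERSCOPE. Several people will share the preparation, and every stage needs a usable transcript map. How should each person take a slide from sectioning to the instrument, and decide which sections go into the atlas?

End clearing by the calendar. Young wheat inflorescence sections can be seen after days of clearing, both by eye and under a light microscope, and they nevertheless give good data, with few false detections and broadly the expected patterns. The likely explanation is that their cell walls survive the protease and detergent. Applying the animal tissue rule of clearing until transparent would cost the atlas usable slides.

1. Mount extra sections for every stage. Even replicates capture different numbers of transcripts, and you will want a choice.
2. Before hybridization, inspect the DAPI channel, because autofluorescence can be high. Bleach in 70% ethanol in the manufacturer's photobleacher for 3–8 hours. Inspect again at identical settings so that the two views are comparable. The purpose of this light treatment is to lower fluorescent background.
3. After hybridization and gel embedding, incubate for one day at 47 °C in clearing buffer with proteinase K. This is the step that digests protein, and every slide needs it.
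4. Change to clearing buffer without enzyme and hold at 37 °C for one to four days. The range lets you fit the instrument schedule, and the time may also help reduce autofluorescence.
5. Recheck autofluorescence on the run day. Give a further 3 hours of photobleaching if it remains high, and otherwise move on, since background is the only reason for this extra treatment.
6. Stain with DAPI for nuclei and PolyT for messenger RNA. Confirm that the nuclei are stained, so that you catch a staining failure before loading.
7. Image the sections, spares included, while they are still visible. The background and staining checks have no set cutoff and do not measure RNA integrity, so a handsome section may still capture few transcripts.
8. Compare the replicates within each stage once the transcript data are available, and build the atlas from those with the best capture.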